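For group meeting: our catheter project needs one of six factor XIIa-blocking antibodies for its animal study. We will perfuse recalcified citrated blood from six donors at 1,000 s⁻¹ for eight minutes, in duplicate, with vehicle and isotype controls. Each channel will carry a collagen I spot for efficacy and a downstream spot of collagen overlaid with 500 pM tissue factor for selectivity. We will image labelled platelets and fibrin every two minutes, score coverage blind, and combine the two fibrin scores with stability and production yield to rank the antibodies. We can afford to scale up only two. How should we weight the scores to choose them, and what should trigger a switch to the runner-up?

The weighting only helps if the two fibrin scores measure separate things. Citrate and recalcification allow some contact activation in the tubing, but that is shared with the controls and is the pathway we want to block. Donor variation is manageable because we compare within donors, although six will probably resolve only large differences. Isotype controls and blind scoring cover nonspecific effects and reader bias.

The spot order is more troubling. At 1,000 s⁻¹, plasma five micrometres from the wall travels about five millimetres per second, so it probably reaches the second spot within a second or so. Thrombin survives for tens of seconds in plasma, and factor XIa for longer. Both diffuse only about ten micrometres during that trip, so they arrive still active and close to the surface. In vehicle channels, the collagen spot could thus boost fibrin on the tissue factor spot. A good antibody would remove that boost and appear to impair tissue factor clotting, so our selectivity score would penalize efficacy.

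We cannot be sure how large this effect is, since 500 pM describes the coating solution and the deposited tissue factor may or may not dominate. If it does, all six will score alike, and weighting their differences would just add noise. Even without carry-over, would a perfectly selective blocker leave that spot unchanged? The pathway diagram cannot settle this. Limited experimental evidence suggests that fibrin on collagen with tissue factor can remain partly dependent on factor XIIa. Blockade can remove more fibrin there, in absolute terms, than on collagen alone, which barely clots in eight minutes. Results are mixed between laboratories, so we should check ours with corn trypsin inhibitor, added at collection at 40 µg/mL, including a channel with only the tissue factor spot to exclude carry-over.

If that inhibitor lowers fibrin there, the spot becomes our main efficacy score, measured as the within-donor drop in coverage. If it does nothing, we adjust the coating before ranking. Selectivity will be tested separately against purified clotting proteases, and will be pass or fail along with stability and yield. We will scale up the two strongest passing antibodies, switching to the runner-up if the leader's batch fails a pass mark or loses its advantage.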